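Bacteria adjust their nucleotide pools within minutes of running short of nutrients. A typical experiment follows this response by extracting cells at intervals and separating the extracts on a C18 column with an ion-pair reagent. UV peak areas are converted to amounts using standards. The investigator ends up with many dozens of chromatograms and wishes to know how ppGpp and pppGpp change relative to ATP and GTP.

Each chromatogram reflects both the sample and whatever earlier injections left behind. Divalent metals are thought to collect on the column and bind phosphate groups, drawing some ppGpp into a flat band overlapping its narrow peak. Measuring the narrow peak alone gives a low answer. This can begin after 30–50 injections of a roughly 250-injection lifetime, although onset may vary with samples and hardware.

Because solvents remove metals poorly, routine care should include a chelator. A pH 8-tolerant, 150 × 4.6 mm column receives 20 mL of 5% acetonitrile, then 20–30 mL of 50 mM EDTA (pH 8.0), then immediately 30 mL of 5% acetonitrile to prevent precipitation. Organic washing and ion-pair equilibration follow. A provisional interval is 20–25 injections, adjusted by watching a ppGpp standard at every tenth. The metal explanation rests on the response to EDTA rather than on direct measurement.

Good peak shape does not guarantee adequate detection. Basal ppGpp and pppGpp may remain unseen, and induced ppGpp may ride on an elevated baseline. When realistically spiked extracts reveal these limits, the two compounds require their own strong anion-exchange separation.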